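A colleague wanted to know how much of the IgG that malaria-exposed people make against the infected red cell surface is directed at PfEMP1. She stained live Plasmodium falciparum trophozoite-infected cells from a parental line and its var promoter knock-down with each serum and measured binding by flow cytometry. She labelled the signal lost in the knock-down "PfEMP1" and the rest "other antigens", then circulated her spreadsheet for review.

The comparison line is a knock-down, and such lines appear to keep some PfEMP1 on the surface. About half of her "other antigens" signal may be IgG bound to that leftover protein, which would make her PfEMP1 share 10 to 20 percentage points too low.

She needs a better baseline. A matched knockout of the trafficking protein SBP1 is the first choice. Failing that, she should trypsinize the knock-down gently. Dose provides the selectivity: 10 µg/mL generally cleaves PfEMP1, while RIFINs reportedly survive it but are cleaved at 1 mg/mL.

1. Try 0, 5 and 10 µg/mL with a few reactive sera and look for a plateau. Both lines should approach a similar floor. If knock-down binding does not fall, no correction is needed.
2. Split stage-matched pigmented trophozoites of both lines. Incubate intact cells in PBS with or without 10 µg/mL TPCK-treated trypsin for 15 minutes at 37 °C, add inhibitor and wash.
3. Stain all four preparations together with sera at 1:10, including malaria-naive controls.
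4. Subtract uninfected from infected geometric mean fluorescence. Keep sera whose mock parental value exceeds the naive mean plus three standard deviations, then subtract each preparation's naive mean.
5. With P as mock parental, K as mock knock-down and T as treated knock-down or untreated knockout, report **(P − T)/P for PfEMP1 and T/P for other antigens**. Her original (P − K)/P remains a conservative estimate.

The leftover protein is inferred, and evidence that trypsin matches the knockout is thin. Either baseline might also lose other antigens, so she should confirm RIFIN and STEVOR survival by Western blot, with high-dose trypsin as a cleavage control and an intracellular protein to show that cells stayed intact. Digestion will not correct for resistant PfEMP1, including some VAR2CSA types.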